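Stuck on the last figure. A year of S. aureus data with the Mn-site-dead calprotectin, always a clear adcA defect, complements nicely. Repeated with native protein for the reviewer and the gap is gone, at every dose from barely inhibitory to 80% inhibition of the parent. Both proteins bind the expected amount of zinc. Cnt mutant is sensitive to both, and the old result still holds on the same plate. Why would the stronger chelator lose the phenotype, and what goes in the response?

The variant leaves manganese and ferrous iron free, which suggests two explanations.

1. My bet is that freed metals hinder zinc uptake through Cnt, whose metallophore binds many metals, so cells need AdcA. Native protein removes them, letting Cnt cover. The responsible metal is unknown. Titrate manganese and iron separately into the variant at fixed zinc, in Chelex-treated medium with essential metals restored sparingly. The gap should shrink, then return. Failing that, try a few micromolar nickel or cobalt.
2. Manganese or iron starvation masks the defect, though that fits your low doses and Cnt result poorly. Adding either to native protein could reopen the gap under both explanations.

Added metals can displace one another, so check protein-free filtrates by ICP-MS.

Show both results, and base your conclusion on native protein: Cnt is needed to resist calprotectin, while AdcA is dispensable when Cnt is present. Limit the AdcA claim to the variant, as a different metal environment, and label interference as a proposal. An adcA cnt double mutant would test AdcA's backup role.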